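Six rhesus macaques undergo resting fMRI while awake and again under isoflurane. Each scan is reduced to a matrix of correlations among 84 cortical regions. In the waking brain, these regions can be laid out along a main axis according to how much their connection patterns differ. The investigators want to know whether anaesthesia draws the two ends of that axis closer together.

Measure the principal gradient's range, its maximum minus its minimum after diffusion map embedding, under several planned kernels and densities. The defaults, 10% density with normalized angle similarity, can miss a real contraction. They keep only about eight connections per region and compress differences in similarity, although this explanation remains untested.

Before comparing states, name a primary analysis. Cosine similarity at 10% density with alpha 0.5 is reasonable. Add normalized angle at 10%, 50% and 90% density, which BrainSpace calls sparsity 0.9, 0.5 and 0.1. Leave alpha fixed, since it changes little.

Check that every affinity graph is connected. Fragmentation produces eigenvalues at or near one, inflating range under λ/(1−λ) scaling. If it occurs, raise density for all scans.

Compare each animal's states within identical settings, report standardized effect sizes for every variant, and check that the direction agrees. A null result under the defaults alone does not show that range is preserved. This advice rests on few animals, so use the full set of variants to judge how well it holds in yours.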